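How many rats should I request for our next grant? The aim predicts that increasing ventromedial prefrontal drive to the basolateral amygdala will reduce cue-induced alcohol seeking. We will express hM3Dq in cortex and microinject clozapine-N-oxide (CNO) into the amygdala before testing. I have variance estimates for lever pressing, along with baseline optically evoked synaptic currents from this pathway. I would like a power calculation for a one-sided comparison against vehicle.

Evoked currents at this synapse can get smaller when terminal hM3Dq is activated, with a plausible loss of about a third. Your power calculation could therefore be built around a manipulation that opposes your aim. The slice evidence is modest, other laboratories report mixed outcomes, and the behavioral consequence is unknown, so budget first for checking the direction.

Prepare channelrhodopsin rats with and without hM3Dq, and record about six weeks later from slices containing no prefrontal somata. Evoke roughly 100 pA at −70 mV under picrotoxin, pairing pulses 50 ms apart every 30 seconds. Compare five stable predrug minutes with the final five in 10 μM CNO, using 100 × (CNO − baseline)/baseline and a two-sided test. Falling amplitude with a rising second-to-first ratio suggests diminished release, provided controls are unaffected.

Make the aim conditional on increased transmission, with separately validated cell-body activation as a fallback. Then use your variance estimates and the smallest worthwhile behavioral effect to power a two-sided receptor-by-drug interaction. Include locomotor testing, and do not use the synaptic percentage as a behavioral effect size.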